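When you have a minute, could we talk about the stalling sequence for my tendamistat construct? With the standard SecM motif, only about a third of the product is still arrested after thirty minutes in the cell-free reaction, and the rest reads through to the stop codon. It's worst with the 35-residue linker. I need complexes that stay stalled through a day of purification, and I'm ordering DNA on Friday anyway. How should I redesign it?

I'd switch to a force-resistant SecM variant, such as the Sup1 version of the Mannheimia succiniciproducens arrest peptide. Standard SecM releases when pulled, and at 35 residues tendamistat is probably folding at the tunnel exit and doing the pulling, which would explain why that linker is worst.

For Friday, I'd order these:

1. Get the stronger variant with your current linker, adjusted to keep the same distance from domain to P site, since the motifs differ in length. Keep some downstream coding sequence so readthrough remains distinguishable on a gel.
2. Add a reverse primer for making a template that ends at the desired position without a stop codon. Ribosomes stall at the end of that mRNA regardless of force. This is the better choice if even the strong motif leaks, but it works best in a reconstituted system, because extracts contain rescue factors.
3. Include a version with a linker 15 to 20 residues longer, if your experiment allows, since folding farther out pulls much less.

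Translate for 15 to 20 minutes, chill, and purify at 4 °C near pH 7 with 10 to 15 mM magnesium. Chloramphenicol helps prevent further elongation, and a sucrose cushion removes released chains. Before scaling up, hold a small batch for 24 hours and compare peptidyl-tRNA before and after on a Bis-Tris gel, without boiling.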